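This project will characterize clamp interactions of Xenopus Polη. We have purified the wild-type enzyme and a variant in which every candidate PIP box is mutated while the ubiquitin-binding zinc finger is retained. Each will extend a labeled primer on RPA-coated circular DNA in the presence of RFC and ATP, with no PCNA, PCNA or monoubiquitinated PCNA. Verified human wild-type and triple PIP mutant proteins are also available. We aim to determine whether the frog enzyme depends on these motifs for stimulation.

RFC will load a ring that cannot slide off these circles, so adding PCNA changes the substrate even for a polymerase unable to bind it. Human Polη without PIP boxes extends less with either clamp than without one, apparently because the primer end is obstructed. Its zinc finger gives no stimulation unless a PIP box remains. We will therefore not require the frog variant to be unchanged by PCNA or rescued by ubiquitin, since either rule could exclude good protein.

1. We will begin with 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC and 20 nM PCNA trimer in 50 mM NaCl and 10 mM magnesium chloride, for 10 minutes at 30°C. Pilot reactions will confirm that basal extension leaves room to detect both a fall and a rise.
2. For every lane, we will calculate F, the fraction of primers extended past a preset length.
3. The endpoint will be R = F(clamp)/F(no PCNA), calculated within each protein. Tests will be two-sided, and values below one will be retained.
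4. Catalytic quality will be assessed from no-PCNA reactions alone, with frog wild type as the reference.
5. A valid run must show stimulation of human wild type. The human triple mutant is expected to give R below one with both clamps.
6. If frog wild type is stimulated and the variant has normal basal activity with both ratios below one, we will conclude that stimulation requires the mutated motifs. Reactions lacking RFC will test whether the decrease depends on loading.
7. Ratios near one will prompt checks of loading and saturation. Stimulation of the variant will prompt checks of identity, contaminating polymerase and overlooked motifs.

The human evidence is qualitative and limited, and the mechanism is inferred. Inhibition is therefore a prediction to test for the frog protein. Numerical limits will come from independent verified preparations.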